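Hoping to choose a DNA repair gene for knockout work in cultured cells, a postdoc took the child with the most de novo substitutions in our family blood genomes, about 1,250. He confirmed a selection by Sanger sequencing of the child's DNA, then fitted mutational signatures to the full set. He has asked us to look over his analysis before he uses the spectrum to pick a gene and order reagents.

Our review is that the spectrum may describe ordinary inherited variation. A count this high often means a parent's blood is dominated by cells lacking a chromosome segment that the child inherited. Sanger sequencing of the child would confirm those variants just as readily.

Before ordering, view the calls by chromosomal location. If one region holds most of them, look there for loss of heterozygosity and rare alternate reads in one parent. Exclude a confirmed region and compare what remains with the expectation for the parents' ages. If they agree, this family offers no reason to pursue a repair gene.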